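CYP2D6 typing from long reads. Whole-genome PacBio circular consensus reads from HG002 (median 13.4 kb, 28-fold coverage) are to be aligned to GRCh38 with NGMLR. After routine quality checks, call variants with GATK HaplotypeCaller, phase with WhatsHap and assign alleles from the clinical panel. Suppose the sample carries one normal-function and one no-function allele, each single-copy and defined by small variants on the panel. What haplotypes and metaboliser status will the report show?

The result depends on placing reads at the right gene and linking their variants. CYP2D7 is similar enough to raise the question of misalignment, which is a real difficulty with short reads. These reads, however, are highly accurate and about three times the length of the roughly 4.4 kb gene. Even a few percent divergence gives over a hundred distinguishing positions across the gene, and most reads also extend well into the flanks. NGMLR therefore has ample information to place them, and an occasional stray read would have little influence at 28-fold coverage. Both alleles are single-copy and defined by small variants, so there is no hybrid or duplication to untangle.

Each haplotype should receive roughly 14 reads, many spanning the whole gene. HaplotypeCaller will detect the defining variants, and WhatsHap will assign them to their respective chromosomes.

The report will show two phased haplotypes, one normal-function allele (activity value 1) and one no-function allele (activity value 0). The total activity score is 1.0, which means an intermediate metaboliser under current CPIC conventions.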